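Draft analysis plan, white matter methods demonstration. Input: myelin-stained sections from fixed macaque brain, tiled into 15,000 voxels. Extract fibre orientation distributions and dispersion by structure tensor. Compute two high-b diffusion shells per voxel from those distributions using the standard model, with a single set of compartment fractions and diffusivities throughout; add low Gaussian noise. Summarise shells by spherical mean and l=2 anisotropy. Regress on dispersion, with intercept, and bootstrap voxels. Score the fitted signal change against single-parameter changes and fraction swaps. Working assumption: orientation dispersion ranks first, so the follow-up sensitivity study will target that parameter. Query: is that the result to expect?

Dispersion is the obvious favourite, since the orientation distribution is the only thing you allow to vary between voxels. With a fixed kernel, each shell's spherical mean is independent of that distribution, while its l=2 amplitude scales with orientational coherence. The regression should therefore give essentially zero slope for both means and negative slopes for both anisotropies.

For dispersion to lose, another candidate would have to mimic that pattern. The best contender is a swap from intra-axonal to extra-axonal or isotropic water, which also lowers anisotropy. At high b, though, that swap lowers the spherical mean too, and your summaries retain that information. Changing a diffusivity likewise moves the means. A swap between two strongly attenuated compartments could leave the means almost unchanged, but it would barely alter anisotropy either, and scaling it up would expose its effect on the means. An accidental cancellation at both shells seems unlikely.

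Could the histology introduce a competing change? In real tissue, dispersion can covary with axon density, and fixation alters diffusivities, but neither enters signals computed with one set of fractions and diffusivities. Structure tensor errors and the two-dimensional sections may make the distributions anatomically imperfect, yet the same distributions supply both predictor and signal, so their relationship survives.

That leaves the fitting. Curvature in the relation between dispersion and l=2 amplitude changes the slope's size by a common factor across shells, preserving its direction. Low Gaussian noise adds no Rician floor to the means, and 15,000 voxels should make the slopes precise. Spatial correlation could make the bootstrap intervals optimistic without changing the winner.

Yes, I would expect orientation dispersion to rank first, with high confidence, because the simulation builds that result in. Proceed with the analysis and the follow-up as planned.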